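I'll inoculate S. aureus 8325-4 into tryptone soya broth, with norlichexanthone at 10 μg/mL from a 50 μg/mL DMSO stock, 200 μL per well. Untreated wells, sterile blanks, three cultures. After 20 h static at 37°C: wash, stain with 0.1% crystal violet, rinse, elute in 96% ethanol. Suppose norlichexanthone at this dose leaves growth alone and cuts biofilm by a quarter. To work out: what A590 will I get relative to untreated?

Let's first work out what goes into each well. We need 10 μg/mL in 200 μL, which is 2 μg of norlichexanthone. From a 50 μg/mL stock, that takes 40 μL, so our treated wells contain 20% DMSO. The untreated wells, as described, contain none.

If the compound were the only difference, we would expect a blank-subtracted A590 of about 0.75 times untreated, because crystal violet roughly tracks attached biomass. For that to hold, the solvent's effect must be small beside a 25% reduction. S. aureus generally tolerates around 1% DMSO, and a few percent can already shift biofilm formation in either direction. At 20%, we expect growth to be severely inhibited or stopped. The supposition that norlichexanthone leaves growth alone doesn't extend to its solvent, and because the DMSO is present from inoculation, few cells will accumulate to build a biofilm.

We also replace a fifth of the broth, which could change the yield somewhat, but in a rich medium that is minor beside the solvent toxicity. Adding a matched 20% DMSO control would expose the problem without rescuing the measurement, since we would be looking for a quarter's difference between two readings near the blank.

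As written, then, we should expect A590 far below 0.75 of untreated, probably close to the sterile blank, mainly because DMSO has suppressed growth. To fix it, we make a stronger stock, for example 2 mg/mL, and dilute it 1:200 in broth, equivalent to 1 μL per well and 0.5% DMSO. We include 0.5% DMSO controls and read OD600 before washing to confirm comparable growth. We should then get a blank-subtracted A590 of about 0.75 relative to the vehicle control.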